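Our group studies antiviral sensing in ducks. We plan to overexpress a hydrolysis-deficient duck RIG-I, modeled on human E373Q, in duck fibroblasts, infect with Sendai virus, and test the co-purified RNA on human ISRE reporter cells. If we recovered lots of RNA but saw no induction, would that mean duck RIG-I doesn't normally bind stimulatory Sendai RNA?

A pulldown collects host and viral RNA alike, while the reporter registers only the stimulatory part. Human E373Q overexpressed in infected HEK 293T cells gives abundant, inactive RNA even though wild type's is active. In duck cells that is a risk to check before drawing your conclusion.

Add wild-type duck RIG-I. If its RNA stimulates, titrate it into uninfected-cell RNA to see whether the yield difference alone could erase the signal. Compare viral RNA by RT-qPCR in inputs and protein-normalized pulldowns, and base your claim about normal binding on the wild-type protein.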